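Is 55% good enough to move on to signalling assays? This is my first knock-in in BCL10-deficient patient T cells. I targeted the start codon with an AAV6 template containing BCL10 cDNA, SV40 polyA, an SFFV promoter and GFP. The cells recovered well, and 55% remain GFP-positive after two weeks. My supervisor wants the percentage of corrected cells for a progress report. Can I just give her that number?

Not yet, because SFFV makes GFP whether or not BCL10 is expressed. A promoter just downstream can leave a knocked-in cDNA producing essentially nothing, even across a polyA. Evidence for this is limited and some loci are fine, so stain for BCL10 with healthy and unedited controls. Report the background-corrected BCL10-positive percentage. Dividing it by 55 should give about one. If it gives far less and junction PCR shows frequent correct insertion, switch to BCL10-P2A-GFP, dropping the cDNA's stop codon and the internal promoter. That makes green depend on BCL10 translation.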